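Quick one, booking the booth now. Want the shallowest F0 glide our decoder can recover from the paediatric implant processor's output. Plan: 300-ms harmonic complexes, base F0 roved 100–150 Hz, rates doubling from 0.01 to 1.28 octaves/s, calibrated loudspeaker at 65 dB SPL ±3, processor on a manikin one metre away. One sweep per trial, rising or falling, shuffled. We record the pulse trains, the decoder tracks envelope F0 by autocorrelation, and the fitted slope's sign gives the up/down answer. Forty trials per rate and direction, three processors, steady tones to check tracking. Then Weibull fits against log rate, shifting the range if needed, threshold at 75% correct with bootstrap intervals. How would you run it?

Autocorrelation was built for finely sampled waveforms, whereas an implant processor samples each channel's envelope at its stimulation rate, so the first question is whether periodicity survives. At a typical rate of roughly 900 pulses per second, a 100–150 Hz fundamental gets six to nine pulses per cycle. Even the steepest rise ends near 200 Hz, and the analysis bands are generally wide enough for neighbouring harmonics to beat. A low-rate map or room reflections could weaken that modulation, but the steady tones pass through the same chain and would expose a tracking failure.

The shallowest glide changes F0 by only about 0.2% in 300 ms, or roughly a quarter of a hertz, while the steepest changes it by about 30%. That span probably runs from near chance to near perfect. A decoder might be far more sensitive than a listener, but the plan already allows the range to shift.

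Psychometric fitting also assumes variable responses, which a deterministic decoder would not give to identical inputs. Here the roved F0, acoustic noise and arbitrary timing between sound and processor clock make the inputs differ, so percentage correct is meaningful. With equal numbers of rising and falling trials, chance is 50%, and 75% is the appropriate midpoint.

Unintended cues seem unlikely to matter. A listener might exploit final pitch or loudness, but this decoder answers only from the slope within a trial. Gain control settling at onset could disturb that slope, although it mainly alters amplitude rather than period, and any consistent drift would appear with the steady tones. Such distortion is also part of the processor output being assessed.

None of these risks appears large enough to justify a change. With fairly high confidence, the design should give the threshold for this decoder with these processors and settings, so book the booth and run it as planned.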